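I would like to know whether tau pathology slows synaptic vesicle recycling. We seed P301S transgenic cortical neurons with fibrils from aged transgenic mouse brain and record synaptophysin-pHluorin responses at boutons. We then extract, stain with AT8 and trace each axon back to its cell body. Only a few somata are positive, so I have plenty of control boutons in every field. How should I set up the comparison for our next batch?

Images with a few positive somata arise when detergent washes away soluble tau and leaves dense aggregates behind. Seeding may also have produced widespread diffuse or punctate AT8 signal, including in your control axons. Counting those as healthy could mask slower recycling.

This pattern has limited support and labs' findings conflict, so check it with your seeds. Fix seeded and unseeded P301S cultures in 4% paraformaldehyde before any detergent, then permeabilise and label for AT8 and a neuronal marker.

Should AT8 separate them, process recorded coverslips likewise and extract only sisters. Set intensity and puncta thresholds near the unseeded 95th to 99th percentiles, testing several. Assign cells blind to inclusion-bearing, early-pathology or apparently unaffected groups, and compare within coverslips. The last group needs baseline staining in the soma and all traceable processes, especially the recorded axon. If such cells are rare, seed more lightly.

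Should AT8 be high in both, score inclusions alone using MC1, pFTAA or extraction.

In either case, record mutant and wild-type cultures with and without seeds, and test whether negative neighbours recycle vesicles like unseeded P301S neurons.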